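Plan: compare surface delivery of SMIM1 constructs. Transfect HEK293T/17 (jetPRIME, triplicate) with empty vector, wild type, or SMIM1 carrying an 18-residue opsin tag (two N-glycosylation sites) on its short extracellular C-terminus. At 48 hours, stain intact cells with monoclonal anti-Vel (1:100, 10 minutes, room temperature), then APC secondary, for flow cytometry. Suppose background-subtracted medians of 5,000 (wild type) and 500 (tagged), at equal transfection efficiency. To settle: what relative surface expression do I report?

Let's start with what lets us turn fluorescence into surface abundance. Antibody staining works as a comparison when every construct presents the same epitope with the same affinity and accessibility. That is usually reasonable for a protein with a large extracellular domain and a tag far from the binding site. SMIM1 exposes only a short C-terminal tail, and that tail carries the Vel antigen. We have attached the tag directly to the part we are trying to detect.

The extra 18 residues remove the native free C-terminus and add up to two bulky glycans beside the epitope. Either change could impair recognition. To explain 500 against 5,000, we need a 90% loss of antibody binding, which is well within what altering a monoclonal's epitope can do, especially with a ten-minute stain. Equal transfection efficiency and background subtraction correct none of this.

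Could the tag instead cause retention in the endoplasmic reticulum or degradation? It could, but short glycosylated tags are often compatible with trafficking, and we have a much more direct reason to expect lost binding. Normal delivery with poor recognition and poor delivery with normal recognition would give us the same numbers.

So we report that the tagged construct gives 10% of wild-type anti-Vel staining, and that relative surface expression cannot be determined from this measurement. Epitope disruption or masking is the likeliest explanation, and delivery may be normal. Staining intact cells with anti-opsin would tell us whether the tagged protein reaches the surface, although we could not compare that signal numerically with anti-Vel. For a ratio, we can use membrane-impermeant surface biotinylation and blot with an antibody against the shared cytoplasmic region, including a cytosolic protein as a leakage control and checking that the two tails label comparably. Mutating both glycosylation sites would help separate glycan shielding from the effect of the extension itself.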